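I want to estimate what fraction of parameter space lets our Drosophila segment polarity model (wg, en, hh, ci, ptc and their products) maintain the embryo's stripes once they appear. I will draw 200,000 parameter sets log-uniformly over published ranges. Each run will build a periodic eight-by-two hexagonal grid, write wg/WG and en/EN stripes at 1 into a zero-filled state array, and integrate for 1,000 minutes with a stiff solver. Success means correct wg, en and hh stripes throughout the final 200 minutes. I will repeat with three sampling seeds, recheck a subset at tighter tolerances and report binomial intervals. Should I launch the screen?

The sampling should be adequate. Even if only one set in a thousand succeeds, 200,000 draws give about 200 hits, enough for a useful interval. Eight columns hold two four-cell repeats, so the periodic boundary creates no false seam. Tighter tolerances should expose solver artefacts, and scoring the final 200 minutes excludes most passing patterns.

The zero-filled array troubles me more. Writing in only wg/WG and en/EN starts ci, ptc, hh and all their products at zero. In the embryo, ci and ptc are already expressed, and hh is appearing in the en cells, by the time this network takes over maintenance. My runs would therefore have to build the rest of the circuit while holding on to the stripes.

That could change which sets succeed. With no Ci activator at first, wg must survive on autoactivation or slow decay until Ci accumulates. With no Ci repressor, WG can switch en on in the neighbours on both sides, and EN can then shut off ci and lock in the error. Because the system is multistable, a set that would hold the complete pattern indefinitely could fall into the wrong state during those first minutes, and longer integration would not rescue it. I expect this to lower the fraction and favour particular turnover rates, though I cannot tell by how much. All three seeds would share the bias and still agree closely.

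I will change the initial state before launching. Alongside the wg and en stripes, I will put hh and HH in the en cells, and ci, ptc and their proteins in the other cells, with Ci activator dominant beside the hh stripe and repressor dominant away from it. Then I will run the screen as designed and report the fraction as conditional on that prepattern.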